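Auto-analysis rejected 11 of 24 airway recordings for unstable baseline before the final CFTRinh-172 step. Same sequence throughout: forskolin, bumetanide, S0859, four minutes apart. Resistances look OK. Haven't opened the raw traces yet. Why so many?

My best bet is that four minutes is too short, so the current is still falling when the software takes its baseline for CFTRinh-172. S0859 can act slowly, and the tail of the bumetanide response may be running underneath it. In human bronchial cultures, S0859 also causes a small, transient rise before the decline, which may not have cleared. That would leave resistances looking fine and could put about half your recordings over a slope threshold.

Open a few rejected and accepted traces and look from the S0859 addition to CFTRinh-172. A smooth downward slope at the end, with or without an earlier hump, confirms the timing problem. Spikes or jumps point to bubbles or electrodes, especially if rejections cluster by chamber, so clear or replace those bridges. If the traces look flat, check whether the baseline window catches an addition artefact, or whether the threshold is a percentage of what is by then a tiny current.

If it is timing, the recordings may still be useful. Extrapolate the preceding decline to estimate the CFTRinh-172 drop, treat all 24 alike and label the result approximate. Leave any hump out of that fit, as it distorts the slope, and don't extrapolate if too little trace remains. Simply dropping the 11 could bias you towards fast responders.

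Next time, wait for a plateau after each addition, usually 10 to 15 minutes and sometimes longer for S0859, and include a vehicle control to measure rundown.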